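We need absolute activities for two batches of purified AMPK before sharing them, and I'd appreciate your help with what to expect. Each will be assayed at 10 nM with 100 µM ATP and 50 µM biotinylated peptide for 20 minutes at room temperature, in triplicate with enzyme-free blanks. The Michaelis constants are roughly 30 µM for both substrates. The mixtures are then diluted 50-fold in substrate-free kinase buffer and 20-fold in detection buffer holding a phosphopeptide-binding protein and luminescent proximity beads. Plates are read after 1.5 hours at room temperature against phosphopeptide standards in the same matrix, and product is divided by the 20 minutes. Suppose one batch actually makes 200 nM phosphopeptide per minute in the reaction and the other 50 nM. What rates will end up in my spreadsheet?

Your spreadsheet should show about 200 and 50 nM per minute, within pipetting and calibration error, once you correct for the 1,000-fold dilution. At 10 nM enzyme, those correspond to 20 and 5 phosphorylations per enzyme per minute.

In 20 minutes, the batches make 4 µM and 1 µM phosphopeptide. That uses 8% and 2% of the peptide and at most 4% of the ATP, so these are close to initial rates. The detection wells will contain 4 nM and 1 nM product in 50 nM total peptide, which your standards should bracket.

Since nothing chemically stops the kinase, it is reasonable to ask whether the 90-minute detection step adds product. For that to matter, each enzyme molecule would have to keep working at roughly 1% or more of its original speed. However, dilution lowers ATP to 100 nM and peptide to 50 nM, both hundreds of times below their Michaelis constants. Treating the two substrates as independent, the enzyme runs at about 0.77 × 0.63, or 48% of its maximum, during the reaction. In the detection well, it runs at about 0.0033 × 0.0017, or 0.0006% of maximum. Each molecule is therefore roughly 100,000 times slower, and the whole incubation adds the equivalent of less than a tenth of a second of the original reaction.

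The intermediate dilution is also safe. With 2 µM ATP and 1 µM peptide, the enzyme works at roughly 0.4% of its original speed, so even a ten-minute wait there adds only about 0.2% to the product.

Dilution is an effective stop here, and 20 minutes is the right divisor. You can share the batches as 20 and 5 per minute, measured at room temperature with 100 µM ATP and 50 µM peptide.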